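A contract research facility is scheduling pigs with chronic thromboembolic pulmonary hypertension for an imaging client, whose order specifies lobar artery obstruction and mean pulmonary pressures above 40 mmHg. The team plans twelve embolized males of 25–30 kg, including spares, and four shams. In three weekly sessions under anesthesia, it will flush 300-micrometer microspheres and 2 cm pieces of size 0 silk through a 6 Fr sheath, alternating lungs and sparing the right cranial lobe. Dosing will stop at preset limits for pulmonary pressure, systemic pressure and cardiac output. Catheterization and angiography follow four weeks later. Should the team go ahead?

The order requires both obstruction of lobar arteries and severe, persistent hypertension, and the materials may deliver neither. Microspheres of 300 micrometers lodge in small arteries, raising resistance without producing lobar lesions. Silk promotes thrombosis and inflammation, which should help occlusions persist despite the pig's ability to clear clot. However, the short length that makes it easy to flush also lets it travel. A 2 cm piece less than half a millimeter thick will probably pass through a lobar artery and settle in a segmental or smaller branch.

The microspheres also provoke acute vasoconstriction, so they can push pressure to the stopping limit before much permanent obstruction has accumulated. Once that response fades, the remaining vessels accommodate more flow, and these young pigs will add lung capacity over the following four weeks. Pressures reached during dosing could therefore fall to mild elevations by the final catheterization. The exact level is uncertain, but a sustained mean above 40 mmHg after three sessions seems unlikely.

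The other features are sound. Sparing the right cranial lobe preserves a route for blood flow and gas exchange, and the stopping limits protect an unadapted right ventricle, so relaxing either would risk deaths. Shams control for anesthesia and catheterization. Spares cover losses, but cannot compensate for a method that undershoots in most animals. Much longer silk strands are more likely to tangle at proximal branch points and build lobar plugs, although their effect on chronic pressure still needs demonstrating.

The team should hold the full cohort and first pilot three pigs using silk strands roughly 15 to 30 cm long in place of the present mixture, delivered into lobar arteries under angiography with the same stopping limits. The client's animals should be scheduled only if lobar obstruction and mean pressures above 40 mmHg both persist four weeks after the last session.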